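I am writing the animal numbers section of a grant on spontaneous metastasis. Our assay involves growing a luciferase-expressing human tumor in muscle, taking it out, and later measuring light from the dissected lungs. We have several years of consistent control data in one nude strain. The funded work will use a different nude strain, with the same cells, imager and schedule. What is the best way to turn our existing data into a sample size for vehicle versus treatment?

Base the application on metastases found by histology, and include a pilot in the new host. Your existing rate combines two things: how often mice have metastases, and how often those metastases are big enough to see. A change of strain can leave the first apparently intact while taking the second close to zero. No sample size rescues an endpoint that the controls never reach.

For instance, when moving a Ewing sarcoma model from athymic to BALB/c nudes, it is prudent to expect dark lungs throughout, even though half or slightly more of the controls may carry microscopic deposits. The evidence is thin and reports from other groups vary, which is why you need your own check.

Write these stages into the grant.

1. Implant about ten untreated mice of the new strain, preferably with the old strain in parallel.
2. Operate at one tumor volume, such as 0.8–1 cm³. If the new host gets there later, suspect smaller metastases, and do not presume that extending follow-up will compensate.
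3. Image all lungs and fix them regardless of signal or appearance.
4. Examine H&E sections at even intervals. Keep separate records of incidence, focus number and size, and use a human tumor marker where identity is unclear.
5. Section negative lungs further, adopting closer intervals if you uncover missed foci.
6. Divide the number of lungs positive by both methods by the number positive by histology. This is your imaging sensitivity.
7. Calculate evaluable mice per arm as n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)², where a and b are the control and treated histological incidences and m is their average.

This gives 80% power at a two-sided 5% level. With provisional values of a = 0.5 and b = 0.2, request about 39 per arm, plus expected losses. Any aim that depends on imaging should stay in the strain where it already works.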